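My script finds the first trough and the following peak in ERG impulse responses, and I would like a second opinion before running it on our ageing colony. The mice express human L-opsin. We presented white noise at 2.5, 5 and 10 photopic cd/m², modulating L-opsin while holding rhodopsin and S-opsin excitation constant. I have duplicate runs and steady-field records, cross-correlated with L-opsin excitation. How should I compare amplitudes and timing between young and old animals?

Most people would simply run the trough-then-peak search, and here that is correct. The search goes wrong at these luminances when rhodopsin is the modulated pigment, because the response can then resemble a large cone response with reversed sign. You modulated L-opsin and correlated against its excitation, so you are measuring the directly driven cone response with its usual polarity.

Set the baseline from the opening 6 ms. Let the script find N1 at roughly 15 ms and P1 at roughly 40 ms, leaving room for slower responses in older animals. Take N1 amplitude from baseline, P1 amplitude from N1, and both times from zero lag. Use the steady-field records as your noise floor and the duplicates to judge reliability. Compare ages across all three luminances, treating luminance as a repeated measure within each mouse.

No level needs setting aside for polarity. Reports of the rhodopsin reversal are inconsistent between labs, so test for it on your rig if you later add rod stimuli.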